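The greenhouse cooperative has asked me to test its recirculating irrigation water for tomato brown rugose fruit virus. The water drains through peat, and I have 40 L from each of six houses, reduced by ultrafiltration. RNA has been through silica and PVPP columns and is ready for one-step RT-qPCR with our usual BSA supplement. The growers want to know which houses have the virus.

Peat means humic substances, and some will survive both columns. BSA alone may recover a cycle or less, leaving me with false negatives. I'll also put T4 gene 32 protein in the mix at 25 ng/µL final, keeping non-acetylated BSA at 400 ng/µL. It binds single-stranded nucleic acids, probably helps reverse transcription, and can recover five cycles or more. Evidence is limited and laboratories disagree, so I'll first spike viral RNA into my worst extract and clean water, run both with and without the protein, and see whether the Ct gap shrinks.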